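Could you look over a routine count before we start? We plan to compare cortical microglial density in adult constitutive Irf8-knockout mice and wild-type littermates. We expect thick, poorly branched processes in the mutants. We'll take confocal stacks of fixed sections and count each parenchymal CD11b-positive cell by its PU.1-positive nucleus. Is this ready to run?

Most people would worry that different branching will distort the count, but you are counting nuclei, so each cell scores once.

A subtler issue is that a lifelong mutation might remove the label used to find the cells, making the most abnormal ones seem absent. Developmental Arp2/3 loss can do this: reactive microglia stay CD45-low, but split into CD11b-high and markedly CD11b-low groups.

For that to affect you, your deletion would have to suppress your chosen markers. In sections from adult Irf8 knockouts, CD11b stays comparable to controls. It is IBA1 that largely disappears, and you aren't relying on it. CD11b with nuclear PU.1 is the preferred combination for exactly this material, so go ahead as written.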